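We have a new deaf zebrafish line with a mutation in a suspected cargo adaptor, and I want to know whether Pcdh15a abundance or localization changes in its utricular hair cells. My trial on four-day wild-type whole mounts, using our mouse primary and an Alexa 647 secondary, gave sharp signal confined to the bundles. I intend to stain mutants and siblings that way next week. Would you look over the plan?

The telling detail is that your wild-type cell bodies show nothing, although Pcdh15a is made there. Mutants could lose most of that pool, retain labeled bundles, and look normal.

Add an amplified series. Once the primary is washed out, postfix and reblock, then incubate in 1:250 biotinylated anti-mouse overnight at 4°C. Wash and give 25 minutes in preformed avidin-biotin-peroxidase complex, with both components at 1:100 in azide-free block. Wash again, allow 20 minutes in 1:50 fluorescent tyramide, and stop with cold Tris-saline containing Tween-20.

Spend the first round on wild type, finding an antibody dilution and development time that reveal cell bodies before the reaction levels off. Only then run the genotypes together. Larvae deficient in Pcdh15a should show less cytoplasmic label, and omitting the primary will reveal background from the detection reagents.

Score cell bodies from amplified stacks, in relative terms because the chemistry is nonlinear. Use Alexa 647 for bundles and fine puncta. Experience with this approach is limited, so let the paired stains establish its value for Pcdh15a.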